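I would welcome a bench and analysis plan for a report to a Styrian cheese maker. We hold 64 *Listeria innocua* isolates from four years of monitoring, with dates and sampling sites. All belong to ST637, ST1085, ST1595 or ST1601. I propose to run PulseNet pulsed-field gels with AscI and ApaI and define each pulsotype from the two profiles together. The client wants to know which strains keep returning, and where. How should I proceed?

Your two-enzyme design suits this collection. It causes trouble when a dairy harbours *L. innocua* that type with AscI but not ApaI, as ST1597 and most ST603 do in Austria. Those include abundant types that recur for years, so insisting on both profiles hides persistence. Your four sequence types all give ApaI patterns, and combined pulsotypes will capture their recurrence.

1. Prepare well-washed plugs from all 64 isolates, and include a control with known patterns in every run.
2. Digest separate slices with 50 U of each enzyme for 4 h. Incubate AscI at 37 °C and ApaI at 30 °C.
3. Load a 1% agarose gel in 0.5 × TBE. Run it for 22.5 h at 14 °C and 6 V/cm, with a 120° angle and pulses of 4–40 s.
4. Inspect the control before reading the samples. Correct and repeat any run in which it fails, and repeat the occasional poor lane from a fresh plug.
5. Cluster each enzyme's patterns using Dice similarity and UPGMA, with position tolerance set to 1.5%. Give two isolates the same pulsotype only when they are indistinguishable with both enzymes.
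6. Compare the groups with your sequence types as a consistency check. Sequence typing resolves fewer types than AscI, so several pulsotypes within one sequence type are no cause for alarm.
7. For each pulsotype, list the number of isolates, the sites, and the first and last dates. State your definition of persistence, for which recurrence in the plant over at least six months is a reasonable choice.

When you write to the client, explain that a returning pulsotype can reflect either survival in the plant or repeated introduction. The site list will show them where to start looking. Go ahead with both enzymes, and base the report on the combined pulsotypes as you proposed.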